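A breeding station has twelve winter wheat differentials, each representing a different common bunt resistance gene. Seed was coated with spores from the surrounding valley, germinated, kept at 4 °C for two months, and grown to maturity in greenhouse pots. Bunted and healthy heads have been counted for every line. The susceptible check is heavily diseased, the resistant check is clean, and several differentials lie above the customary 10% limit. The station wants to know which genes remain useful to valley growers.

Start with how a head becomes bunted. The fungus enters the young seedling and must reach the growing point despite the plant's defenses. Its success depends on the host, the spores and the conditions. Incidence therefore estimates a quantity p(line, inoculum, environment).

Growers need to know whether p(line, local spores, field) exceeds 10%. The pots instead measure:

indoor incidence = field incidence + d(line) + sampling error.

After long, constant vernalization and indoor growth, the shift d can be large enough to fail several useful genes. An indoor score above 10% thus fits either a defeated gene or an effective one with a large shift.

The checks cannot settle this, because a susceptible line has little room to rise and a strongly resistant one barely moves. Good correlation cannot settle it either, since lines can keep their order while crossing the limit. Nor can one correction remove d, which differs among genes. Field incidence has to be measured directly:

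1. Coat all differentials and both checks with about 0.75 g of valley spores per 100 g of seed.
2. Sow outdoors in autumn soil at 5–10 °C, using at least two randomized blocks and roughly 140 plants per plot. Run two seasons.
3. Compute 100 × bunted heads / total heads, counting any head with a bunted spikelet. Distrust passes if the susceptible check falls below about 50%.
4. Declare a gene overcome when field incidence repeatedly exceeds 10%, and retain it when incidence stays at or below that.
5. Repeat borderline or conflicting cases outdoors, since an indoor retest brings d back.
6. Flag genes that fail only in pots, and combine them with other effective genes. Leave indoor failures unresolved for lines that cannot overwinter.

Evidence on which genes shift is thin, and cold is only the probable cause. Check locally by comparing each line's verdict in both settings with one spore batch. Conclusions cover that inoculum alone.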